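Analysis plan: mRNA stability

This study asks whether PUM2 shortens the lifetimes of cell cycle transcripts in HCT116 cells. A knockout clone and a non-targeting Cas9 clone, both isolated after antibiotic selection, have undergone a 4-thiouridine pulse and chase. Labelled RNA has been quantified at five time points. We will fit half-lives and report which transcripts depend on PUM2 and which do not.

The only PUM2-positive reference is a selected clone whose expression has not been compared with parental cells. Such clones can look healthy and retain a band despite much reduced expression. The contrast might then detect only the most sensitive transcripts, however precise the fits. Evidence for such reductions is limited to one cell line, so we will check directly.

**Reference qualification.** Before interpreting half-lives, we will quantify PUM2 in several control clones and the knockout on one immunoblot, using serially diluted parental lysate and a loading marker. A clone near parental abundance will serve as the reference, even if this requires a new chase.

**Estimation.** Parental cells will also be assayed. We will report knockout-to-reference and knockout-to-parent half-life ratios, confirming several established targets by qPCR.

**Validation.** Graded re-expression up to parental abundance will test dosage. Acute depletion in parental cells will address adaptation.

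**Reporting.** Unchanged transcripts will be classed as largely independent of PUM2 under these conditions only if the reference qualifies, established targets respond and depletion agrees. Otherwise, regulation at normal abundance will be reported as unresolved.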